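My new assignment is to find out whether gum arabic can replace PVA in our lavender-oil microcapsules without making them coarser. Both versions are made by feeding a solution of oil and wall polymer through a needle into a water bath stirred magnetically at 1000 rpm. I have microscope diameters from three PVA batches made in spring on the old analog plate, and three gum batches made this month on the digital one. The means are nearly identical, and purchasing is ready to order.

Before I approve the order, I need to deal with the change of plate. Stirrer models at one nominal speed can produce mean diameters roughly a third apart. If the digital plate breaks droplets more effectively while the gum makes them coarser, I could see exactly this apparent tie.

Could I dismiss that on paper? Size tends to follow 1/rpm, so hiding a big difference would seem to require an absurd speed error. But I have no measurement of the agitation in either bath, and coupling or plate design might alter it. My consistent batches show only that each combination is repeatable.

For today, I will tell purchasing that the sizes match but that stabilizer and stirrer both changed. The minimum repair is to make the PVA version on the digital plate, with the vessel, bar and needle used for the gum. I will prepare three independent batches and measure at least 200 capsules. That gives me a comparison on one instrument, plus a reference to repeat whenever we replace equipment.

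If the analog plate is staying in service, I also need gum batches on it, so that both recipes have been run on both. Each batch then contributes one observation to log(mean diameter) = stabilizer + stirrer + interaction. I will examine the gum-to-PVA size ratio and its confidence interval within each plate, and give two answers if the plates disagree.

Should the gum prove coarser, I will hold the hardware constant and first try faster stirring or less wall polymer. After that I will test several gum levels, looking at surfaces as well as diameters, because too little stabilizer may give rough, oversized capsules.

Little evidence exists on how widely this bias occurs, and I cannot assume its direction. Our plates may turn out to agree. Running the same mixture on both, at our speed and viscosity, will tell me.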